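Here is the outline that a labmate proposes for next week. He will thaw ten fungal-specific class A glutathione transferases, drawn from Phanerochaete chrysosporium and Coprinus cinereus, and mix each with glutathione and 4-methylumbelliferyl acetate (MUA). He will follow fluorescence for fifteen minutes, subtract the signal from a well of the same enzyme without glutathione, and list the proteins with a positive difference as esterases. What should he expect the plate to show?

Score the wells with and without glutathione as two separate assays, and subtract an enzyme-free blank from each. As written, the plan can be expected to pick out strongly accelerated isoforms while misjudging others.

The wells he intends to subtract can hold real activity. These enzymes cleave MUA without glutathione, at a few to roughly twenty turnovers per hour. At 5 mM, glutathione accelerates some isoforms and leaves others undetectable. It also cleaves MUA itself, so his subtraction would remove real enzyme activity while leaving chemical background in the answer. Even an inactive protein could give a positive difference.

I would revise the outline as follows.

1. Prepare each enzyme at 2 µM with 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0. Make one set without glutathione and another with 5 mM.
2. Make up both mixtures without enzyme as well.
3. Extend the run to an hour so that slow rates can be seen. Read once a minute at 355 nm excitation and 460 nm emission.
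4. Take initial slopes and subtract the blank with the same glutathione concentration. Repeat with less enzyme wherever the MUA runs out within minutes.
5. Check isoforms seen only without glutathione against a mock purification and buffer at 0, 0.1, 0.5, 1 and 5 mM glutathione. A glutathione-free rate above both supports real activity, and one matching the mock suggests host esterase. A declining but still measurable net rate shows suppression, while a constant one swamped by the blank shows masking.

He should then expect some enzymes to be much faster with glutathione and others to be visible only without it. Both kinds belong on his list, and he should leave off only those that exceed neither of their blanks.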